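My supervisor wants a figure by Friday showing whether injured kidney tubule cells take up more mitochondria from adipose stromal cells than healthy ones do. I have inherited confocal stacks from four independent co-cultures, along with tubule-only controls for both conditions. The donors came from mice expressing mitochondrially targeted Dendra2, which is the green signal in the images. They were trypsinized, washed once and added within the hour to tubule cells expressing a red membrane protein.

A rushed count could mistake green mitochondria above a tubule cell for ones inside it, so I'll work from the full stacks.

Does the quick mixing matter too? It would with MitoTracker, because newly stained donors release dye that colors the recipients' own mitochondria. Such donors need extensive washing and roughly a day in clean medium. But this green signal is Dendra2, a protein the donors express, and it cannot seep across membranes as a small dye does. One wash and immediate plating were fine, and I can use the images I have.

I'll hide the condition labels and set the green threshold from the tubule-only controls, including the injured ones in case they autofluoresce more. Then I'll count recipients with discrete green mitochondria inside the red boundary, divide by all recipients examined, and multiply by 100.

Friday's figure will show paired healthy and injured percentages for each of the four experiments, with the mean difference and its confidence interval.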